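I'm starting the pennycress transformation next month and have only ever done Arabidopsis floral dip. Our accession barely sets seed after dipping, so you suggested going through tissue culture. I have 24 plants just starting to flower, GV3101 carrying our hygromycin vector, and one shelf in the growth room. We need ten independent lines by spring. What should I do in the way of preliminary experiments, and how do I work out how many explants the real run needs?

Run one small, complete transformation and size the real run from that, since regeneration alone won't predict your yield of lines.

1. Keep about 18 plants for seed. Start now with older seed if possible, as fresh seed may need gibberellin to germinate.
2. Compare hypocotyls and cotyledons from five- to seven-day-old sterile seedlings, 30 per treatment. Try MS with 1, 2 or 4 mg/L BAP, 0.1 mg/L NAA and 3 mg/L silver nitrate, a starting point borrowed from Brassica.
3. Alongside, test hygromycin at 0, 5, 10, 20 and 30 mg/L. Choose the lowest dose that stops growth.
4. Inoculate 200 of the better explants at OD600 0.2 to 0.3, co-cultivate for two days, and rest for a week on 300 mg/L timentin before adding hygromycin.

If both explants regenerate poorly, try immature embryos, judging them after pricking and inoculation, with timentin but no hygromycin. In the related camelina, that combination can give more shoots than pricking alone. Pennycress may differ, so include pricked, uninoculated controls.

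Count one line per explant giving a rooted, PCR-positive shoot. Divide 15 by that success rate to allow for bad luck: 2% means 750 explants, and 1% means 1,500. Expect three to four months per round, so if time is short, start batches of 300 before the pilot finishes.

Use the other six plants as insurance, because pennycress tissue culture is less established than dipping. Vacuum infiltrate young inflorescences for five minutes in 5% sucrose with only 0.02% Silwet. If neither route works, consider Spring32-10, which transforms by vacuum dip.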